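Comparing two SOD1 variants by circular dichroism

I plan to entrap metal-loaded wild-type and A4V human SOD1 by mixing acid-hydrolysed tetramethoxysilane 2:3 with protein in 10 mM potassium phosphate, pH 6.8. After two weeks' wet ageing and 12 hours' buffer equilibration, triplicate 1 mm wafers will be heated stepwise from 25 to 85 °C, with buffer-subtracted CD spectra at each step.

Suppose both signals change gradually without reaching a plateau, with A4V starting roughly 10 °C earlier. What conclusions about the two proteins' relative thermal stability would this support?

The obvious reading is that A4V is less thermally stable, since it starts losing structure earlier.

Silica confinement and surface contacts can broaden unfolding, and could mislead if they affected the variants differently. However, both share the same matrix and treatment, and A4V is a largely buried substitution that leaves charge unchanged, so a reversed ranking is unlikely. The missing plateaus matter more: without unfolded baselines, you cannot determine fractions unfolded, melting temperatures or unfolding free energies.

The qualitative reading holds, provided the gap exceeds wafer-to-wafer scatter. Entrapped A4V is more heat-labile than wild type, but the 10 °C is a difference in onset within the glass and cannot be reported as ΔTm.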